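Anyone purifying mitochondria would naturally take a band of c-Jun, a transcription factor, as evidence of stray nuclei. In some human cells, though, c-Jun also lives in mitochondria. Further spins waste material and leave the band, whereas blotting for histone H3 tells you whether nuclei are really there.

Neuroscientists meet something similar when they use the mouse line Slc6a4-Cre to mark thalamic neurons for removal. At birth it also faintly marks deep cortical neurons, and treatment at that age depletes those too, probably directly. In both cases a label is trusted in a setting where it has additional owners. Bear this in mind when booking our slide scanner.

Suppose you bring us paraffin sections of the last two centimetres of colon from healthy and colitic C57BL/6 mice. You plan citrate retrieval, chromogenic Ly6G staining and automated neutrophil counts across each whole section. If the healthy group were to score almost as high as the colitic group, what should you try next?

Before adjusting the stain, consider that the software takes one antibody's word for what a neutrophil is. If other cells carry the antigen, stricter thresholds will be as futile as extra spins, and a clean isotype control will prove nothing about cell identity.

Our suspect, your equivalent of the cortical neurons, is the epithelium. It would raise the healthy counts, and its loss from ulcers could conceal a real influx. Unlike the cortical label, its signal can be bright.

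Mouse distal colonocytes express Ly6G even without inflammation, while proximal epithelium shows little or none. The protein evidence comes from frozen BALB/c tissue, so confirm it for your strain, clone and processing. Send us healthy proximal, healthy distal and inflamed sections, and look for continuous positive rows along the distal lining. For counting, move to neutrophil elastase with E-cadherin and DAPI. Have the software classify epithelium first, then accept only elastase-positive, E-cadherin-negative cells, scoring those within the lining by eye. Healthy distal colon should then come out near zero.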